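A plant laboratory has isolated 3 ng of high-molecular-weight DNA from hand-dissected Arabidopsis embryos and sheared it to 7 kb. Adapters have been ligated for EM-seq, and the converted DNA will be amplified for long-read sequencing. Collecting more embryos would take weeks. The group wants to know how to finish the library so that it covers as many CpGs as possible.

Every full-length read descends from a strand that remained unbroken between its adapters. If breaks occur randomly at a rate b per base, N strands of length L leave about N × exp(−bL) templates. Damage that barely affects short inserts can therefore remove many 7 kb strands. Extra PCR only copies the survivors.

With N and L fixed, we must reduce b. Heat is a likely contributor, which points to the standard denaturation at 85 °C in 20% formamide. The strands must still separate, but each percentage point of formamide lowers their melting temperature by roughly 0.6 °C. Moving to 67% lowers it by about 28 °C, easily permitting a 5 °C cooler incubation.

So elute the TET2/BGT-protected DNA in 6.6 µL, add 13.4 µL formamide, heat at 80 °C for 10 minutes and chill immediately. Add deamination reagents directly to 100 µL, because APOBEC tolerates the diluted formamide. After deamination, purify, amplify with a uracil-tolerant, long-range polymerase and remove short products.

This argument proves neither the mechanism nor an optimum. Check duplicates and CpG coverage on split spare DNA at matched depth.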